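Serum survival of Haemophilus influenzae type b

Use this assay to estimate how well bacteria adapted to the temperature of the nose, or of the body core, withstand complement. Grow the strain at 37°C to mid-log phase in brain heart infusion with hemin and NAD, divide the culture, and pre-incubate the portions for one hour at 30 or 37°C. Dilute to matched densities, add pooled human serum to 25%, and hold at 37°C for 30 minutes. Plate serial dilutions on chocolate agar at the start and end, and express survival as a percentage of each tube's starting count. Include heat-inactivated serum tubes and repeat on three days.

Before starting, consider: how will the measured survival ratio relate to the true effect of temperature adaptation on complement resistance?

Both portions come from one culture and meet the same serum at the same temperature, so complement activity is equal and the tubes differ only in the bacteria's preceding hour.

Could the cooler portion simply be unhealthy, and die more readily for that reason? This would require 30°C to injure the cells or push them into a very different growth phase. It is a mild shift, close to what the organism meets in the nose, and an hour in rich, supplemented medium will slow growth without appreciably harming viability. The portions should differ by less than roughly one doubling. Matching densities removes that difference, and expressing survival against each tube's own starting count corrects for any remaining mismatch in viable numbers. The heat-inactivated serum tubes show whether either portion loses viability or grows differently without active complement.

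Surface properties acquired during pre-incubation should also persist into the challenge, because complement deposits within minutes, faster than capsule and outer membrane proteins are replaced.

For each day, divide percentage survival after 37°C pre-incubation by that after 30°C, and report the geometric mean of the three ratios with their spread. The measured ratio should be a fair estimate of the true effect of one hour's temperature adaptation, with a value above one meaning that bacteria held at core temperature resist complement better.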